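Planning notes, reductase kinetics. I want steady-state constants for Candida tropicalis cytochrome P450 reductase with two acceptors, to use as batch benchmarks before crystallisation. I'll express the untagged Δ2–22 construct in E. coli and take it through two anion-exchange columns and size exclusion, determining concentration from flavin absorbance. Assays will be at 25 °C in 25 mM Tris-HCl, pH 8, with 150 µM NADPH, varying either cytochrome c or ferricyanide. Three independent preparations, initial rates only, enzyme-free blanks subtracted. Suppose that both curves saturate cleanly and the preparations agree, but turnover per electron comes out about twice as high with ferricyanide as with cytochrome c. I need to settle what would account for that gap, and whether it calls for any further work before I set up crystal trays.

Your two assays report on different lengths of the electron path. Ferricyanide can take electrons directly from FAD, whereas cytochrome c needs them passed to FMN, followed by domain opening and protein docking. Those extra steps commonly make cytochrome c turnover slower, and a factor of two is ordinary for an intact reductase.

Enzyme that had lost FMN, or been clipped between domains, would also favour ferricyanide, and total flavin absorbance would not reveal it. Without any functional FMN domain, though, you would see almost no cytochrome c reduction. Damage alone would explain your gap only if about half the molecules were affected in all three preparations and the intact enzyme handled both acceptors equally fast. Some FMN loss is possible, but that combination is less likely than the normal mechanism, and size exclusion should remove separated fragments.

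Neither assay shows that your anchorless construct can support a P450, and truncation can impair that coupling. However, both acceptors are soluble and need no anchor, so this neither explains the gap nor undermines a batch benchmark or a structure of the catalytic domains.

I would attribute the difference to ferricyanide bypassing the slower FMN-dependent steps, and go ahead with trays once your usual gel shows intact protein. The gap needs no separate investigation. Record both sets of constants and their ratio in this exact buffer, since cytochrome c kinetics depend on ionic strength. If a later batch shows a markedly higher ratio, check it for clipping and try adding back FMN.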